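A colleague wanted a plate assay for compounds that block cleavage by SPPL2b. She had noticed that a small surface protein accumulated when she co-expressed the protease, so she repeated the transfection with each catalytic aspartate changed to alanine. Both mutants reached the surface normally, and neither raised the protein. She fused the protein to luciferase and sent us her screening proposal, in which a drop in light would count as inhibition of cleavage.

Our review was that the reporter has not yet been shown to measure cleavage. Catalytic aspartates can also help hold and protect an uncut partner, so both mutants could have failed through lost binding. Her screen might then miss good inhibitors.

Before ordering compounds, she should mutate the conserved PAL motif, leaving both aspartates intact, and choose a variant with normal expression and localization but no cleavage of a known substrate. She should run it beside vector, wild type and her existing mutants, calculating R = (mutant − vector)/(wild type − vector) from normalized signals, with confidence intervals. She also needs co-immunoprecipitation for each construct, corrected for the amount of reporter recovered.

If the PAL variant gives R near one, cleavage is unnecessary, and she should build the screen around a known substrate. If all inactive mutants lose the effect but still bind, proteolysis is favored and her proposal is reasonable. If all lose binding too, the reporter remains unvalidated. Evidence for such protection comes from one protease and partner, so only these controls can tell her whether it applies.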